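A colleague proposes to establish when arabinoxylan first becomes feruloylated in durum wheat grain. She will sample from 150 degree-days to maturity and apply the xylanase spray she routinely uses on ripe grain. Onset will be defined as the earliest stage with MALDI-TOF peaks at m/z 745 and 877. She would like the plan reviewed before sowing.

Add a section digested with xylanase plus acetylxylan esterase at every stage. Around 245 degree-days, in the wheat cultivar for which this is known, that combination yields small peaks matching feruloylated oligomers, whereas xylanase alone leaves them indistinguishable. Ripe grain of the same cultivar has no acetyl ladders and can be mapped without esterase, so success at maturity does not validate the early samples.

The young grain gives strong acetylated oligomers in 42 Da steps, including ions at 743 and 875 whose M+2 isotopes sit at her chosen masses. If her durum does likewise, accepting those peaks could date onset too early, and dismissing them could date it too late.

She should take serial 60 µm sections at each harvest. One receives GH11 endoxylanase at 4.6 U/mL, and its neighbour receives the same with Orpinomyces CE6 esterase. The enzymes should be desalted, sprayed at 0.3 µL/mm², and left to act for 3 h at 40 °C under saturating humidity. She must titrate the esterase upward until the average spectrum is free of ladders.

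Peaks still above noise at 745 and 877 justify keeping that dose. Peaks lost along with the ladders cannot be counted, and she should then apply the esterase to her ripe grain to see whether it takes off ferulate as well. Both digests are needed on any instrument, as it remains an open question whether the esterase reveals these ions or brings them into being.

She should expect no more than about 1% of the nonferuloylated intensity, and use regional averages unless individual pixels prove adequate. The sections without esterase will preserve the acetylation record that the others lose.

I recommend going ahead with paired sections, reading ferulate from the combined digest wherever ladders occur, and reporting the earliest stage that passes this test as the first detectable feruloylation.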